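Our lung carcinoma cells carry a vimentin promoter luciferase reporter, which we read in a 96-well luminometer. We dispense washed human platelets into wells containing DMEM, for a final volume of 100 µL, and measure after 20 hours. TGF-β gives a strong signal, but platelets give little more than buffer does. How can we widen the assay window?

DMEM's calcium may be shrinking your signal, probably by letting platelets activate before reaching the monolayer. Dispense EGTA immediately ahead of them, testing 0, 1, 1.5, 2, 2.5 and 3.5 mM. In your wells, 2 µL of 100 mM stock gives 2 mM, roughly matching the calcium. Exceeding about 3 mM can nearly eliminate induction. This rests on sparse evidence, so run buffer and TGF-β wells at every concentration. Adopt whichever dose gives the brightest platelet response without altering those controls or lifting cells.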